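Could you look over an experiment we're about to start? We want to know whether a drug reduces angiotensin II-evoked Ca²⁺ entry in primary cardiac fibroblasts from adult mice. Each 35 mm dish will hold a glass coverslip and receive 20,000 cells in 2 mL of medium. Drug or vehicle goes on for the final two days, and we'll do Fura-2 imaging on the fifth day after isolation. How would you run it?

What stands out is 20,000 cells settling over nearly 1,000 mm² of dish, which is only about 20 cells/mm². On your imaging day, such cultures will be myofibroblast-like, with reduced store release and no measurable entry in response to angiotensin II. Your vehicle group would offer no entry for the drug to reduce. You need to exceed about 300 cells/mm² where you image, and you can get there with half as many cells by confining them.

**Prepare the cells.** Culture the ventricular non-myocytes from one heart in a 25 cm² flask, using medium 199 supplemented with 10% fetal calf serum, 0.1 µM insulin and antibiotics. Refresh it after two hours. At 24 hours, trypsinize, wash and make a suspension of 1,000 cells/µL.

**Seed a small spot.** Pipette 10 µL onto the middle of each dry coverslip. Give the cells 1–2 hours in a humidified incubator, and only then add 1–2 mL of medium. Keep the spot's diameter, d, within about 6 mm. Dividing the attached cells by πd²/4 gives your starting density, which is around 350 cells/mm² at that width if every cell attaches.

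**Treat and load.** Dose as planned. Switch from serum to 0.01% bovine serum albumin at least 24 hours before recording, keeping drug or vehicle present. On day 5, incubate with 5 µM Fura-2 AM at room temperature for 30 minutes.

**Record both phases.** Choose fields away from any thinly populated margin. Add 100 nM angiotensin II in Ca²⁺-free solution with 300 µM EGTA to capture release, then readmit 2 mM Ca²⁺ to capture entry.

**Compare like with like.** If two days of drug leave fewer cells, that difference alone could pass for inhibition. Count the nuclei in each recorded field, and judge the drug against vehicle fields that are equally dense.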